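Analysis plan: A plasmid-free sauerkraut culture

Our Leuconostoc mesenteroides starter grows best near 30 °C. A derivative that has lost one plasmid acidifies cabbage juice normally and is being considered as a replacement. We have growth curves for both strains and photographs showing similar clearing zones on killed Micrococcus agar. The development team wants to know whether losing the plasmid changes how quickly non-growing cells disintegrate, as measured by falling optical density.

The customary test follows washed cells in Triton X-100 at their growth temperature, but detergent permeabilizes membranes and can make different strains look alike. Simply omitting it may leave too little lysis at 30 °C to compare. Similar clearing zones do not settle the question either. We will therefore vary detergent and temperature together, naming **plain buffer at 37 °C as a principal comparison** in advance.

1. We will raise at least three independent cultures of each strain to an OD600 near 0.6.
2. Cells will be collected at 5,000 × g for 15 minutes at 4 °C, washed once in 50 mM potassium phosphate, pH 7.0, and resuspended in that buffer to about 0.7.
3. Every suspension will supply four treatments: 30 °C plain, 30 °C with 0.05% Triton, 37 °C plain and 37 °C with 0.05% Triton. Each temperature gets its own plate and blanks. Heat-killed controls will be dropped first if wells run short, and both warm treatments retained.
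4. OD600 will be logged every 15 minutes, with longer incubation if clearing is weak.
5. After blank subtraction, percentage lysis will be 100 × (1 − ODt/OD0), where OD0 is the initial reading and ODt the later one.
6. Strains will be compared separately in each treatment, against the spread among cultures. The experiment will be repeated on another day.

Minimal lysis in both strains will count as inconclusive. Given the matching zones, separation only without detergent will suggest, without proving, a membrane-related change. Separation that persists in Triton will direct attention to hydrolases or the wall. We will reintroduce the plasmid before attributing either outcome to it.

The rationale rests on limited lactococcal evidence. We chose 37 °C as moderately above our organism's optimum and will first check that it gives measurable lysis. Any difference will need retesting in fermenting cabbage.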